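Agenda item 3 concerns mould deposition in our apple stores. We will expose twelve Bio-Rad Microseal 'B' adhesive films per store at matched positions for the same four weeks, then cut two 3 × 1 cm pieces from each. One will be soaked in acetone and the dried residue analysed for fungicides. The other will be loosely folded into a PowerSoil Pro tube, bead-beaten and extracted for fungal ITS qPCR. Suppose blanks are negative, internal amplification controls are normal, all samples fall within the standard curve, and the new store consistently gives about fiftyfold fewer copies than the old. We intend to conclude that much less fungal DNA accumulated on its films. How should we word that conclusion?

A low copy number could come from the assay as well as from the film, so we should start with inhibition. Adhesive, dust or fungicide carried into the extract might suppress amplification, but normal internal controls argue strongly against that. Negative blanks make laboratory contamination an unlikely source of the old store's excess, and every sample lies within the standard curve. The acetone never touches the piece used for DNA.

Extraction is the stronger rival, since an amplification control does not measure recovery. A folded adhesive film could trap beads or retain spores. However, both stores use the same film, area and procedure, and the pieces are loosely folded, leaving access for beads and lysis solution. A shared proportional loss would lower both counts and cancel in the ratio. Dustier films might be less tacky and release material somewhat more readily, but to erase this result, recovery would have to differ about fiftyfold between stores, consistently across twelve films each. Nothing stated points to that, and accidents of folding should mainly produce scatter.

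Could the stores simply contain different fungi? ITS copies per genome and ease of lysis vary between species, so the ratio need not translate exactly into biomass or spore numbers. It would take an extreme contrast between mixed communities to explain the whole gap, though. Differences in airflow or DNA decay could also contribute, but these affect what accumulates on a film, which is precisely what we are claiming. Matched positions and the same four weeks deal with the obvious sampling biases.

We can confidently keep the intended conclusion and write: “Much less fungal DNA accumulated on films in the new store than in the old over the same four weeks, with about fiftyfold fewer fungal ITS copies recovered per unit film area at matched positions.”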